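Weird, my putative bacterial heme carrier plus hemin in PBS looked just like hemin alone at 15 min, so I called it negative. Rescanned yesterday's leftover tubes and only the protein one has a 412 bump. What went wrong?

Most likely you just read it too early. Some carriers take hours to bind ferric hemin without reductant, and hemin also forms dimers and larger aggregates in PBS that release monomer slowly. A 412 nm band only in the protein tube fits coordinated heme, so treat this as a provisional positive.

The other real possibility is that the protein partly unfolded or aggregated overnight, exposing histidines that bind hemin nonspecifically. Spin the leftover tube hard and rescan, then run it over SEC if you have enough. A 412 signal that travels with the normal protein peak supports real binding, while color in the pellet or void points to aggregation.

Next, mix 10 µM protein with 5 µM hemin, freshly diluted from a DMSO or 0.1 M NaOH stock, with and without 5 mM fresh DTT. Reductant can give an earlier, larger peak with TANGO2-family proteins, possibly by reducing the iron or cysteines, though yours may differ. Scan at 0 and 15 minutes, hourly for six hours and overnight, keeping the tubes dark. For both conditions, include protein alone, hemin alone and a nonbinder such as lysozyme, but avoid BSA, which binds heme. Subtract matching controls of the same age, since hemin's spectrum drifts and DTT can degrade it in air.

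Also try protein left overnight before adding hemin. If that binds quickly, the protein is changing with age. If fresh protein binds slowly but cleanly, titrate under the better condition in separate tubes incubated to the plateau and look for saturation near one equivalent. Should binding stay sluggish, try dithionite anaerobically, or transfer from methemoglobin, since some carriers prefer a protein donor.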